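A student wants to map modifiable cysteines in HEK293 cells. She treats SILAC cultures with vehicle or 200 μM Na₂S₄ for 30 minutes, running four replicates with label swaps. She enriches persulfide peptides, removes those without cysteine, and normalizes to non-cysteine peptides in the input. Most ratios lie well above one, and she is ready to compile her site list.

**When might a short treatment show nothing?** Brief NaSH or Na₂S pulses can leave sites flat that polysulfide or prolonged slow donors raise. Labs differ, for untested reasons: these salts sometimes raise total persulfidation over 1 to 24 hours. Pilot them in your cells beside polysulfide.

**Does that concern apply here?** No. She used Na₂S₄, a polysulfide, which modifies reduced thiols directly.

**What comes next?** She proceeds normally, listing sites quantified in at least three replicates that rise at least 1.3-fold, with p ≤ 0.05 in a one-sample t-test of log ratios.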